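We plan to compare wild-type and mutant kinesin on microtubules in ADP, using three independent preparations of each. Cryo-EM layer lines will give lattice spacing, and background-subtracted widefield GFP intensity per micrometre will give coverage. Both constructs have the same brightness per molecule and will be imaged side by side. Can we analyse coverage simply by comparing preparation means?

Unequal labelling would ordinarily be the worry, but your constructs are equally bright.

Before averaging, I would ask whether a bound motor must do anything else to be counted, because replication cannot recover positives that a method systematically omits. A mutant studied with layer lines raises that possibility. The 80 Å line needs heads to be evenly positioned, so a wobbling mutant would look sparse in every replicate.

Your coverage values, though, come from fluorescence, which has no requirement for periodic order. A head displaced by a nanometre or two contributes its light to the same filament.

Go ahead with the ordinary analysis. Average the filaments within each preparation, treat the three preparations as your replicates, and report the difference in coverage with its confidence interval.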